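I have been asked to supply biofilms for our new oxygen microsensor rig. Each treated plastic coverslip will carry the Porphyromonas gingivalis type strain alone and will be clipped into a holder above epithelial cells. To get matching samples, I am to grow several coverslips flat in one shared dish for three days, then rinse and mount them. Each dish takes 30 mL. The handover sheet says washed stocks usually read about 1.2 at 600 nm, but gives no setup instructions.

What I need is material that stays on the plastic during mounting. My instinct with a slow anaerobe is to start around 0.2, especially as feeding throws cells away. But that reasoning belongs to broth cultures. On coverslips, a larger P. gingivalis inoculum can give a smaller biofilm or none, while 0.01 takes hold even with daily feeding. Sharing a dish gives me no reason to expect otherwise. Perhaps crowded cells run out of nutrients or settle loosely, but the cause is unknown.

I will work in this order.

1. I will pre-reduce brain heart infusion with hemin and menadione for at least 48 hours.
2. I will take a 48-hour anaerobic culture, wash it once with PBS, resuspend it in that medium and read its absorbance.
3. I will dilute to A600 0.01, which is the decision that counts most. If the stock reads 1.2, each dish needs 0.01 × 30 ÷ 1.2 = 0.25 mL, made up to 30 mL.
4. I will keep the dishes anaerobic for 72 hours, swapping about 22.5 mL daily.
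5. I will give each coverslip a single gentle PBS rinse before mounting.

The density effect is only one lab's observation, with no measured size, so I should check it here. I will seed separate dishes at 0.003, 0.01, 0.03, 0.1 and 0.3 from each of three independent cultures. I will pick whichever retains the most crystal violet after rinsing, corrected for a coverslip kept in sterile medium. Species-specific qPCR gives me a second opinion, though dead cells and free DNA contribute to it.

If I find empty plastic under cloudy liquid, I will lower the inoculum before I think of raising it. Empty plastic under clear liquid sends me to check culture viability and anaerobiosis. Any change of strain, medium, surface or growth time means running the density series again.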